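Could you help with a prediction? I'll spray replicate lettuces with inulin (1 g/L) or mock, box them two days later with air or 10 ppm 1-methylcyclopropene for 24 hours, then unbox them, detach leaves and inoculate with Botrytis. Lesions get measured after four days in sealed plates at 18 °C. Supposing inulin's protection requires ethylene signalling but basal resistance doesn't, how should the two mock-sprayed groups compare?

I'm comparing two groups that have received no inulin, so both rely on basal resistance, which by your assumption doesn't need ethylene signalling. Any difference would have to come from another effect of the gas treatment.

Could 1-methylcyclopropene act on Botrytis itself? The fungus arrives only after unboxing, so it meets just what the leaves carry over. Ten ppm is roughly 0.4 micromoles per litre of air. If a few grams of leaf held a similar concentration, they would carry a nanomole or two, giving a few tenths of a ppm in a 100 mL plate even with no airing. In practice, free gas should leave a thin leaf within minutes to tens of minutes, while the receptor-bound amount is tiny and tightly held. The compound would have to be a very potent antifungal for that residue to alter four days of lesion growth, and I have no reason to think it is.

I also wonder whether the blockade lasts. Ten ppm for 24 hours should saturate the receptors, but leaves make new ones over days, and wound and infection ethylene will accumulate in sealed plates. Sensitivity may therefore partly return before scoring. That could weaken the effect in the inulin groups, which also have two days to signal before the gas arrives. It cannot separate the mock groups, though, if their resistance is indifferent to ethylene signalling.

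Finally, a day in a box changes humidity and carbon dioxide, but the air group is boxed for just as long, so those effects should be closely matched.

I expect the two mock-sprayed groups to have about the same lesion size, with or without 1-methylcyclopropene. Both should have larger lesions than the inulin-sprayed plants boxed in air.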